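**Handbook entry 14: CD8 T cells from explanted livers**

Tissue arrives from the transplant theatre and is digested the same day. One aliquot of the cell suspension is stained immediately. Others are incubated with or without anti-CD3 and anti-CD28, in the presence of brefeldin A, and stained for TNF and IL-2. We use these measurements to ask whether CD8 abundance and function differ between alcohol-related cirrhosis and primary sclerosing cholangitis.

1. **Assign CD14 its own detector with little spillover spread.** Liver CD8 T cells can bear CD14, probably transferred from myeloid cells, and these are particularly good cytokine producers. A conventional monocyte dump removes anything from very few to nearly half of a donor's CD8 cells, which could create or conceal a difference between diseases.

2. **Dump only CD19 and, if wanted, CD66b.** HLA-DR, CD36, TLR2 and TLR4 would remove the same T cells as CD14. Keep CD56-positive T cells, which belong in the total.

3. **Block Fc receptors.** This limits nonspecific binding, as does choosing an Fc-silenced recombinant CD14 antibody.

4. **Gate lymphocytes, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive cells, in that order.** Myeloid cells fall away on scatter and CD3. Exclude CD4 if there is room.

5. **Display CD14 last.** Set the boundary with a fluorescence-minus-one or isotype control, and report the total alongside both subsets so that no cells go uncounted.

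6. **Verify that the events are single T cells.** A T cell stuck to a monocyte also stains for both markers. Size, CD45 and T-cell receptor staining should match other CD8 cells, and paired blood should contain very few. Add imaging cytometry when available. Missing CD14 RNA is no objection, because acquired protein needs no transcript.

7. **Take the CD14-positive fraction, f, from the fresh aliquot.** Culture with myeloid cells or bacterial products can inflate it.

8. **Calculate each donor's loss.** With cytokine-positive proportions p in CD14-positive cells and q in CD14-negative cells, the total response is fp + (1 − f)q. A dump loses fraction f of the cells and understates the response by f(p − q).

9. **Report unstimulated values too.** Background subtraction hides this subset's constitutive production.

10. **Log donor age, dissociation method and any freezing beside f.** Labs find differing frequencies for unknown reasons, and some transfer during processing is possible. Check how much the issue matters in our material.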